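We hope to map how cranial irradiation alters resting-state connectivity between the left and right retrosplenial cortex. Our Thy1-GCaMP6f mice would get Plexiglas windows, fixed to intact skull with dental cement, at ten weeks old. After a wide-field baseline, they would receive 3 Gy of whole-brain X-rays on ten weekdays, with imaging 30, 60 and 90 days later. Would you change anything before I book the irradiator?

I would avoid irradiating the windows. Their optical quality can decline with treatment, an effect known only informally and still unexplained. Poorer images could lower your correlations, and sham windows would not share that artifact.

If individual baselines are indispensable, first confirm that a few irradiated and sham windows stay clear through day 90. Your question can be answered without them, however. Randomize littermates to radiation or sham treatment, implant afterwards, and image at matched animal and window ages, checking that clarity, reflectance and vessel sharpness remain comparable.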